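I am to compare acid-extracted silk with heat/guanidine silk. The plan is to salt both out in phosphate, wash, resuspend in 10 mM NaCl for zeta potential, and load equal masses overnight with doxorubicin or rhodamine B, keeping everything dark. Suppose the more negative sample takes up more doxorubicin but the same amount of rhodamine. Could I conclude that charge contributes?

Photobleaching could pass for uptake, but these tubes stay dark. What about explaining a particle's behaviour by a charge reading? That goes wrong when the reading comes from the unassembled ingredient, because packing probably changes which groups are exposed. Acid-extracted silk can be the less negative in solution, then make spheres roughly twice as negative that load more doxorubicin.

That trap needs assembly to fall between the measurement and the binding. In my plan, salting-out comes first, so the potential belongs to the very spheres that meet the drug. Any reversal has already happened.

I can therefore read the result normally. Extra surface alone should help net-neutral rhodamine too, so a gain confined to the cationic drug points toward electrostatics. I will run the plan as written and, given that outcome, report that charge probably contributes.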